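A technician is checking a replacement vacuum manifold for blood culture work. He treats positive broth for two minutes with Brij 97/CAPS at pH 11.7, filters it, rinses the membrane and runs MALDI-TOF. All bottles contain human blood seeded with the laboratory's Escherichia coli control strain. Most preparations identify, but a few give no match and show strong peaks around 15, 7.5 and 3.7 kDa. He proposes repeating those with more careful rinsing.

**1. What is the usual response to failed spots, and where does it fall short?**

The usual response is to repeat the preparation with better washing and transfer. This cannot help if the organism itself has been lysed by the buffer and lost through the membrane, as is reported for Cutibacterium acnes and often for Neisseria meningitidis. Those reports are limited and other laboratories' findings vary, so each new species needs a local check, regardless of wall type.

**2. Is he facing that limitation?**

No, he is using only E. coli, which tolerates this treatment well enough to serve as its positive control. His failures are also sporadic, and the three peaks are characteristic of haemoglobin. Insufficient washing is the right reading.

**3. How should he proceed?**

He should keep the buffer and timing unchanged and process fresh aliquots, making sure that all three washes pass fully through the membrane. He then spots in duplicate, applies 0.5 µL of formic acid, dries the spots and applies 1 µL of matrix. Finally, he confirms that the haemoglobin peaks have receded and that the identification matches the subculture.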